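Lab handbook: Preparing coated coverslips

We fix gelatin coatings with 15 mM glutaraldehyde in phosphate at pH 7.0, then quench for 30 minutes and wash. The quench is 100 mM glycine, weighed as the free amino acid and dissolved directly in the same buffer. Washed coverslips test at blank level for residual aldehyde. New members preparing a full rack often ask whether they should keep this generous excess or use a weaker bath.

Keep the usual excess. A stronger quench can be counterproductive when the amine comes as a hydrochloride, as lysine often does, because raising the dose also adds salt that may slow its reaction with glutaraldehyde. Neutralizing a free base with hydrochloric acid adds salt too. Our glycine has no counterion and dissolves near neutrality without appreciable titration, so that concern does not apply, and no salt-matched comparison is needed.

1. Dissolve glycine at 7.5 g per liter of buffer to make 100 mM. This supplies ample amine for the fixative left on the coating.
2. Confirm that the pH is 7.0, because amines react more slowly in acidic solution.
3. Drain the fixative into its waste container, so that the quench is not spent on bulk glutaraldehyde.
4. Submerge the rack for 30 minutes with the coverslips separated, so that the solution reaches every surface.
5. Wash three times in fresh buffer to remove glycine, soluble products and remaining free aldehyde.
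6. Run the routine aldehyde test before seeding cells, because residual fixative is toxic and appearance cannot establish its absence.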